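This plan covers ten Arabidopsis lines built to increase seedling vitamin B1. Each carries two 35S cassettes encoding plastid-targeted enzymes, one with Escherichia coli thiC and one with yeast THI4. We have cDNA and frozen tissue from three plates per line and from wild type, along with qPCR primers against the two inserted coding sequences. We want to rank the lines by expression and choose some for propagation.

The usual approach is to rank lines by coding-region qPCR, and its flaw is that the primers may also count native transcripts. When Arabidopsis carries extra copies of its own THIC and THI1, both totals can look normal while free thiamin climbs more than tenfold. The native genes seem to be turned down, including THI1, which has no riboswitch. Those lines need transgene-specific assays and separate vitamer measurements.

Our inserts, however, come from a bacterium and a yeast. Their nucleotide sequences differ enough from the plant genes that our coding primers are already transgene-specific. A fall in native expression cannot offset their signal, so we will use the ordinary ranking.

1. We will run the routine primer checks for efficiency and a single product, including wild-type, no-template and no-reverse-transcriptase controls.
2. For each insert, we will calculate ΔCq as its Cq minus the mean Cq of two stable reference genes.
3. We will calibrate to a weak but confirmed expressing line, since wild type has no target. With efficiencies near 100%, relative expression is 2^(−ΔΔCq), where ΔΔCq is the sample's ΔCq minus the calibrator's.
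4. We will rank lines for each insert, treating plates as biological replicates. A line with good reference signals and no target signal will be recorded as not expressing that insert and set aside.
5. In lines expressing both inserts and in wild type, we will quantify free thiamin, thiamin monophosphate and thiamin pyrophosphate by LC–MS/MS, because expression does not guarantee accumulation. We will report each compound and their molar sum.
6. We will propagate the expressing lines with the best vitamin content.

A low qPCR value here means low transgene expression, and no additional primer sets are needed to interpret it.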